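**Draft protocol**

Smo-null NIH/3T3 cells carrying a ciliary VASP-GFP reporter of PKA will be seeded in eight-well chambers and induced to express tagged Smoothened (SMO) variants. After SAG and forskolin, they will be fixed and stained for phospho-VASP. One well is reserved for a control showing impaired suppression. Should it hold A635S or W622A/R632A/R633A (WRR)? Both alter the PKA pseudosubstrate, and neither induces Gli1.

**Comments**

The candidates look interchangeable because they share a phenotype in an assay other than the one being run. Mutants can agree at a pathway's endpoint and differ along the way, so a control has to qualify in the measurement it will serve.

Here the shared Gli1 defect hides a difference. WRR can still lower the reporter, for reasons unknown. With it as the control, a working assay could seem unable to detect impairment.

Choose A635S, which does weaken suppression, possibly because PKA phosphorylates the new serine and lets go. Findings differ among laboratories, so qualify it locally, keeping the two readouts apart.

1. Run null, wild-type, A635S and WRR cells once together, checking that the three SMO proteins reach similar ciliary levels.
2. Apply 100 nM SAG for 24 hours, then forskolin for 15 minutes, titrating from 100 nM to an intermediate response that H89 blocks.
3. Measure background-corrected phospho-VASP over GFP, with Gli1 mRNA in parallel.
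4. Adopt A635S if its biological replicate means exceed wild type's, without requiring them to equal null.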